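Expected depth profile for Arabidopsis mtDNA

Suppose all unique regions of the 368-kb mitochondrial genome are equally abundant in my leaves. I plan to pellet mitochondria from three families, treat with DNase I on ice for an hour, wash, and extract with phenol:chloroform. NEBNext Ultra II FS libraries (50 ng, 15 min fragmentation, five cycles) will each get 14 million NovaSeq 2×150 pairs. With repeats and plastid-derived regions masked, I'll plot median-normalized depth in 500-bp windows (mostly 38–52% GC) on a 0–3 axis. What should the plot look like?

Read depth counts how often each stretch of DNA ends up in the library, so it follows copy number as long as fragmentation and amplification treat sequences about equally. DNase I removes accessible DNA outside the organelles, while DNA inside intact mitochondria is protected. The FS enzymes then cut at nearly random positions, and their slight sequence preferences largely average out over 500 bp.

Each library yields about 4.2 Gb. Even if only a tenth is mitochondrial, that is roughly 1,000-fold coverage, or around 2,000 read pairs per window, so sampling noise will be only a few percent.

Could amplification or sequencing bias create false peaks and troughs? That would take extreme base composition or many PCR cycles, and you have mostly 38–52% GC and five cycles. Even a 3% difference in amplification per cycle would compound to only about 16%, a small ripple on a 0–3 axis.

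The plot should therefore be an essentially flat, narrow band centred on 1 in all three families, with most windows roughly between 0.8 and 1.2. The small wiggles will tend to line up across families because they share the same sequence. You will see gaps where repeats and plastid-derived regions are masked, but no broad peaks, valleys or twofold steps.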